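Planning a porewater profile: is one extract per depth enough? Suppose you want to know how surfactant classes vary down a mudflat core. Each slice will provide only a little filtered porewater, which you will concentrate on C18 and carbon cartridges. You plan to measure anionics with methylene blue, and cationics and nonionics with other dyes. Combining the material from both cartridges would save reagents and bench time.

Each point on such a profile comes from two eluates that are dried, redissolved and turned into colour. The reading therefore depends on what survives preparation and what else shares the extract. In at least one estuarine water, combining the eluates before drying lowers all three class readings compared with adding separate measurements, and cationics sometimes go undetected. That has not been established for porewater or methylene blue, but it is good reason to check before trusting an apparently empty layer.

Use this procedure in the meantime.

1. Pass a measured volume through C18, collect it and pass it through carbon. Prepare procedural blanks in the same way.
2. Elute each cartridge into its own vial. A reasonable starting point is 8 mL of acetonitrile, which suits standards, though you should confirm recovery from porewater.
3. Dry the vials separately and redissolve each residue in about 4 mL of water, making sure that this covers the aliquots your assays require.
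4. Run all three assays on each extract.
5. For each class, multiply the blank-corrected concentrations by their extract volumes, add them and divide by the porewater volume.

To find out whether one extract would do, collect extra porewater from shallow and deep layers. For each layer, extract two identical sets of replicates and blanks. Combine the eluates before drying in one set only, and redissolve every extract in the same volume. Pooling passes if the blank-corrected pooled and summed values are detectable and agree for every class you need. Two nondetects do not count as agreement.

Whichever route you use, regard cationic values as minimums where anionics are present. Test methylene blue with mixed standards too, because ethyl violet's tolerance of the other classes may not extend to it.

Prepare two extracts per depth, and switch to one only for the layers and concentrations that pass.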